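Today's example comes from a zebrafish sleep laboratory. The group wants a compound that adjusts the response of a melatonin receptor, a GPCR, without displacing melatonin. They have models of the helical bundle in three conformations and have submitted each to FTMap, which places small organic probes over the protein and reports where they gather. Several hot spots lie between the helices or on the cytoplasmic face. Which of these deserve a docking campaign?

You may remember that 16 probe clusters mark a druggable site. That number comes from soluble proteins, and here you should set it aside. GPCR allosteric pockets can bind potent ligands with main hot spots of just 7 to 13 clusters, even well away from lipid. The likely reason is that there are only so many clusters to go around, and the melatonin pocket and lipid sites take their share.

So ask where each pocket places within its own model. Keep it if it holds one of FTMap's first three hot spots, numbered 0 to 2. Then run FTSite and keep its first three sites too. Before dropping anything, add up hot spots that share a cavity, with centers within about 5 Å, and see whether the total makes the top three. That last move rests only on individual examples, so try it on receptors with known modulators.

Passing in any one conformation is enough. Mark the melatonin and lipid sites, and what remains are your candidates, with binding still to be demonstrated.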